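Dear colleague,

Anything compared only with its absence collects credit for the side effects of getting it there. Chemists meet this when they pump acid and base into a shallow well to control a surfactant. The resulting vortices look like the surfactant's work, yet persist when an ingredient needed to make it is omitted. The feeds suffice, perhaps through density differences. That brings me to your proposal.

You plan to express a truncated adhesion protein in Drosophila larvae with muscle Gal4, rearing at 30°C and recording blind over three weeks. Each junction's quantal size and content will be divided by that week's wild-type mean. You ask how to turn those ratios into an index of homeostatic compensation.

Your denominator lacks both the protein and the system that supplies it, so any disturbance from the supply enters every ratio. Gal4 is your pair of feeds, and apparent compensation is your vortex. An inactive protein could earn a nearly perfect score.

The size of this problem comes from fly recordings, and its mechanism remains unknown. A muscle driver at 30°C can by itself take 35–40% off quantal size and add about 50% to quantal content.

Divide instead by co-reared driver heterozygotes, calling the size ratio m and the content ratio q. When m falls, q near 1/m means full compensation, while q at or below 1 means none beyond the driver's. Don't additionally require a difference from wild type, which could eliminate a real failure. Since heat with receptor impairment can also cause failure, please repeat any low score at 25°C and verify expression there.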